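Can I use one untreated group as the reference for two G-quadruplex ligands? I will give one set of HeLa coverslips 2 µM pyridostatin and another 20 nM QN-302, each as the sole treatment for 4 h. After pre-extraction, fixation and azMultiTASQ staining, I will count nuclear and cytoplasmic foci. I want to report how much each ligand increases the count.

Most people would divide each treated count by the untreated count, and that is correct here. Baselines become a problem with this stain when cells also receive the destabilizer PhpC, which raises cytoplasmic foci severalfold by itself, so that a stabilizer added afterwards starts from a different level. Your cells each receive a single stabilizer and no PhpC, which makes untreated cells the true starting point for both ligands. Use the shared untreated group, and report each ligand's fold rise over it for the nucleus and the cytoplasm.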